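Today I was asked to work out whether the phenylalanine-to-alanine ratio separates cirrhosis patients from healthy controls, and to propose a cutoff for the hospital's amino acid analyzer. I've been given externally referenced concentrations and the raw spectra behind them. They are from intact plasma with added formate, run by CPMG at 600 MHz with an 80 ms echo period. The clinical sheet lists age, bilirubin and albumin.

I need totals before any cutoff. Protein binding hides more phenylalanine than alanine from CPMG, so the losses won't cancel, and patients with low albumin may lose less, exaggerating the group difference.

Fast-exchange binding broadens peaks as it weakens them, so I'll fit half-height widths in every spectrum and in matched protein-free standards. From each metabolite's increase over its standard, in Hz, I'll deduct formate's increase, which reflects shimming. Each concentration then gets multiplied by 1 + 0.567 × what remains. After checking against some methanol extracts, I can form the ratios.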